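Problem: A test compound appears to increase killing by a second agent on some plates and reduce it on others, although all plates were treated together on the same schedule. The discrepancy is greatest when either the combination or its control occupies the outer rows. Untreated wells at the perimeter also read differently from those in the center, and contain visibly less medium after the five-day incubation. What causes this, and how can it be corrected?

This is an edge effect caused by evaporation. Perimeter wells lose water fastest, which concentrates drugs and salts and alters growth over five days. If edge wells grow poorly, a combination placed there looks more lethal, while a control placed there makes the same combination look protective. Temperature gradients during seeding can contribute, but the missing medium points to evaporation.

To correct it, fill the outer wells with sterile PBS or water, about 200 µL in a 96-well plate, and use only the inner 60. In 384-well plates, exclude the outer two rows and columns. Use generous culture volumes, keep the incubator's water pan full and limit door opening. If every well is needed, use plates with a moat or a humidified chamber. Resting freshly seeded plates at room temperature for 30 to 60 minutes also helps cells settle evenly.

Put vehicle, both single agents and the combination on every plate, randomize their positions and normalize within each plate. Check the fix with an untreated plate incubated for five days, which should show no gradient across the wells you intend to use.

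The existing results cannot establish synergy or antagonism wherever treatment is confounded with position. Comparisons made entirely among interior wells give a provisional answer, but the experiment should be repeated.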